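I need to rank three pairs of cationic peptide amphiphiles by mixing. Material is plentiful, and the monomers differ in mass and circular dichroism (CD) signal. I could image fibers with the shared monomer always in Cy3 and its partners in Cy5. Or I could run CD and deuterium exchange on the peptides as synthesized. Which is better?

Sample consumption would normally count against the second route, but we have plenty.

The first assumes that a constant modification causes a constant error, although its effect depends on what carries it. In fission yeast, one enzyme's fluorescent tag partly rescues a division mutant while normal cells have no defect to lose, narrowing the difference. My dyes probably affect the partners unequally too, in unknown directions, and could scramble their order.

Even at 5 mol%, far from the β-sheet segment, reversing Cy3 and Cy5 can change the cross-correlation's mean and distribution. I'll take the second route, looking for nonadditive CD at its pH plateau and for converging monomer exchange rates after 100-fold dilution into D2O. Any supporting images will use both assignments, and count toward the ranking only if both match the unlabeled results.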